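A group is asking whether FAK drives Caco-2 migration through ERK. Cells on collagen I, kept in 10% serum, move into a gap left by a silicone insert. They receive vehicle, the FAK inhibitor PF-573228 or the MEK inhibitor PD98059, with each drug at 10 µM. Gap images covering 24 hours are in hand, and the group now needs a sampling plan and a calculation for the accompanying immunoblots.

Within the linear range, a phospho band equals protein amount × phosphorylated fraction × a detection factor. Dividing by the total band cancels protein amount. Dividing again by vehicle on the same blot cancels the detection factors:

F(t) = (phospho/total in treated cells at time t) / (phospho/total in vehicle at time t).

Nothing confines F to 1 or below. That expectation comes from a one-way pathway diagram, which omits feedback and off-target effects. In these conditions, PF-573228 can raise ERK's F within an hour and roughly double it by 24 hours, while FAK-pY397 and migration decline. Thus, use two-sided tests and judge FAK inhibition by pY397.

F also depends on time. PD98059 can suppress ERK early, then leave both kinases above baseline, so an endpoint blot alone would hide the blockade. Measure both kinases in every arm at 1 and 24 hours, adding intermediate harvests if the direction reverses.

The cause of the rise is untested, and FAK inhibition lowers or spares phospho-ERK in some other cells. Let these blots establish the local direction.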